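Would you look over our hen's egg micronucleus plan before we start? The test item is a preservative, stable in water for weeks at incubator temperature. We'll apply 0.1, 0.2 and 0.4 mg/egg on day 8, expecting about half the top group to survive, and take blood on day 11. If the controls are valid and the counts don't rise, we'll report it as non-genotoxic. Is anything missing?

People would usually ask whether the dosing solution degrades, but your stability information answers that. My concern is that you expect heavy losses with so little material. When killing comes first on the dose scale, any effect further up that scale stays out of view. Your embryos may never carry enough preservative to form extra micronuclei, so "non-genotoxic" could be wrong.

Start as planned, and accept a clear positive. But day-8 negatives can be false when strong toxicity appears below 1 mg/egg, so write in a retest with one application on day 9. Limited evidence shows that two- to tenfold more can be tolerated then, which is enough to reveal benzo[a]pyrene. We don't know why. Don't dose on days 8 through 10 instead, as that isn't known to detect more.

Redo the range-finding to beyond 4 mg/egg if it dissolves, choose at least three doses up to the highest giving 40% viability, include both controls, and take blood on day 11 as before.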